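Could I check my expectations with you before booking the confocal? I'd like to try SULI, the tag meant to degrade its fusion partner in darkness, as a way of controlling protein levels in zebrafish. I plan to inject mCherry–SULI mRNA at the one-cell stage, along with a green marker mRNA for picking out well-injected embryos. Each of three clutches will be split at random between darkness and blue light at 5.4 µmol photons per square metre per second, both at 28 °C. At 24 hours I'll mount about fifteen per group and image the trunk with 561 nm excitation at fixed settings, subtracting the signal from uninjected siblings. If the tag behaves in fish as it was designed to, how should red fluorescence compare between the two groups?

Your comparison depends on blue light holding SULI in its stable state while the dark form is degraded, taking mCherry with it. Both groups receive the same mRNA, so a difference should reflect protein survival unless the light does something else.

The main alternative is that a day of illumination bleaches mCherry or changes its production. Your dose is only about 0.14 mW per square centimetre, though, and mCherry absorbs blue light weakly. Roughly estimated, each molecule would be excited hundreds of times over the day, whereas bleaching typically takes tens of thousands of excitations or more. Any loss would also shrink the expected difference. Appreciable heating or altered translation is unlikely at this intensity, and neither should approach a severalfold effect. Untagged mCherry under both conditions would document that.

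You might also wonder whether the light is too weak, but the embryos are nearly transparent and Vivid-derived domains remain activated for a long time, so dim continuous light should suffice. Brief exposure while sorting or mounting cannot restore protein already degraded, and 561 nm light barely excites the flavin. Just keep green-marker screening brief and close to imaging.

If the tag works as designed, you should see clearly brighter red trunks in the blue-light group in each clutch, plausibly by severalfold, although the exact ratio needs measuring. Expect some residual signal in darkness, since translation continues and degradation takes time. I would book the confocal and choose the fixed settings on a light-grown embryo to avoid saturation.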